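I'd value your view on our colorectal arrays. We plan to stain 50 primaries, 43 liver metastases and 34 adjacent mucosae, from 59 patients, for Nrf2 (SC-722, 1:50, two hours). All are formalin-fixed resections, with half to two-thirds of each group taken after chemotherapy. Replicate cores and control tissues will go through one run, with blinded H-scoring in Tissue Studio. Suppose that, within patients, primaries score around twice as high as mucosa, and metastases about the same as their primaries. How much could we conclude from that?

Preoperative chemotherapy could induce Nrf2, but a primary and its adjacent mucosa share the same exposure, and similar proportions of each group were treated. To create the whole twofold difference, induction would have to be tumour-selective, persist through the usual weeks before surgery, and reach roughly threefold in treated cases. That is unlikely, and the untreated pairs offer a direct check.

Formalin, ischaemia and retrieval all alter epitope availability. Primary and mucosa generally share a specimen, however, and one run equalises reagents, so a systematic doubling is improbable. Liver is fixed separately and carries pigment, peroxidase and biotin, but these lie mainly in hepatocytes and blood, which scoring only tumour epithelium largely excludes.

SC-722 is polyclonal and may bind other proteins, particularly in cytoplasm. Control tissues alone cannot establish specificity, so Nrf2-depleted cell pellets or a second antibody would strengthen the attribution.

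The result would support the conclusion that Nrf2 immunoreactivity is higher in primaries than in adjacent mucosa and is retained in liver metastases, without an evident further rise. It would not establish twice as much protein, since H-scores are semiquantitative, nor pathway activation or a role in metastasis. Activation would need nuclear scoring and a target such as NQO1.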